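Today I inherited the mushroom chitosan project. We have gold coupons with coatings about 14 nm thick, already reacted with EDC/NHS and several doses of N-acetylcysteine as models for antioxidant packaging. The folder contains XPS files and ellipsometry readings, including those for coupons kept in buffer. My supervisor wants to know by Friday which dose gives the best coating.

I should check that the coating is still there before ranking sulfur. Too much thiol can apparently evict chitosan and attach to gold, making a stripped coupon look best. That explanation is unproven, but my files can reveal the damage. I will discard doses that leave films thinner than the buffer coupons, with increasing gold confirming detachment. Gold-bound sulfur at 162 eV also rules a dose out, though it shows up later than thinning. Among intact films, I will recommend the smallest dose where the 164 eV sulfur content flattens.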